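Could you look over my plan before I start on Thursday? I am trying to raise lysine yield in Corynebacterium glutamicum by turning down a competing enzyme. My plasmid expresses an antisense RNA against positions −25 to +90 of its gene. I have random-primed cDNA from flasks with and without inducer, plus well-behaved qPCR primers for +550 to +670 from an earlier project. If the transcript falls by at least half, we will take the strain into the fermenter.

Your amplicon begins 460 bases past the end of the targeted region. RNA there may survive even when the binding site is lost, so you could reject a working strain.

Base your decision on a new pair, with the forward primer near +20 and the reverse near +170. It requires message that continues across the +90 boundary, and neither antisense nor plasmid carries the reverse site. Normalize to your reference gene and compare induced with uninduced flasks.

Reports of such local loss are mixed, so check by running your old pair alongside, keeping the results separate.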